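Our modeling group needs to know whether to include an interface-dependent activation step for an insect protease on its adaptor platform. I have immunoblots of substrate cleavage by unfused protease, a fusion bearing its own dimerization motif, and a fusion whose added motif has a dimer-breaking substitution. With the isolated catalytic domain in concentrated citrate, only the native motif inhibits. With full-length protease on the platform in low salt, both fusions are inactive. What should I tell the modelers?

Make a scrambled-tail control and test it on the platform before giving them an answer. Your present blots cannot distinguish a specific block from damage caused by fusion.

A substitution that ruins a symmetric dimer affects both partners. Placed only in a tail, it faces an intact site at high local concentration and may still inhibit completely. Nor must the platform drive that tail off, since conditions that strengthen partner binding can strengthen binding of a partner mimic. The citrate result validates your control only for that domain in citrate.

1. Keep the flexible linker from your native-tail fusion, checking that it lets the motif reach the interface in its native orientation.
2. Reorder the motif's residues without changing its composition, moving the key contacts out of register. Fuse this to the full-length protease.
3. Assay unfused, native-tail and scrambled proteins at equal concentrations with the same platform preparation, substrate and low-salt buffer. Replicate the blots. Include the point mutant if you have room, treating it as a weakened competitor.
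4. Accept a specific block if the native tail inhibits and the scramble matches unfused protease. Inhibition by the point mutant then suggests residual binding, although the blots do not measure binding.
5. If the scramble inhibits, test another scramble and the linker alone. Normal activity from both suggests that the first scramble bound accidentally. Inhibition by both points toward fusion damage and leaves the modeling question open.
6. Revalidate the control for every other protein form, activator or buffer that the model will cover. The precedent is only one protein and one scramble, and your own assays change salt, truncation and activator together.

If the block proves specific, tell the modelers that activity on the platform requires this surface. They should label the step as homodimerization only with separate evidence, because the same surface could also bind the adaptor.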